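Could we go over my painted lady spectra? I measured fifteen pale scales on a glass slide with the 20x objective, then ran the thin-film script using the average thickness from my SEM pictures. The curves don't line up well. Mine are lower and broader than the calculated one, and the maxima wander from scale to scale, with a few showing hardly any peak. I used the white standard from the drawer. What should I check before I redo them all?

Check the reference and scale orientation first. If that standard is a diffuse white, it's a poor match for a mirror-like film, although it mainly affects height and wouldn't explain wandering peaks. Those probably reflect real thickness differences and tilt.

Try these on three scales before repeating the set:

1. Reference against a mirror of known reflectance, or bare glass using its calculated reflectance, and take a fresh dark. A chitin film in air peaks at only about 17%.
2. Turn the scales lower lamina up, since the ridges scatter light and flatten the curve. Measure a small, level patch, which should look brightest.
3. Compare empty slide with scale. Glass reflects about 4% per surface, so if that background is substantial, suspend the scale from a needle tip or use a matt black support.
4. Fit each spectrum separately, with an index near 1.56, and compare the thickness range with SEM. A 10 nm difference can move the peak by 20 to 60 nm, so one average won't match them all.
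5. Close the aperture diaphragm or try 10x, because a wide cone of light shifts and broadens peaks.

If some stay flat, view them in immersion oil afterwards to check for pigment. Clear ones may simply have an uneven lamina, or one thin enough to peak in the ultraviolet.

Even good spectra can peak 40 to 80 nm to the red of predictions from SEM, so fits run thick. This isn't universal, so check spectra and sections from the same scales. If the shapes agree and the offset is consistent, calibrate for it rather than remeasuring.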